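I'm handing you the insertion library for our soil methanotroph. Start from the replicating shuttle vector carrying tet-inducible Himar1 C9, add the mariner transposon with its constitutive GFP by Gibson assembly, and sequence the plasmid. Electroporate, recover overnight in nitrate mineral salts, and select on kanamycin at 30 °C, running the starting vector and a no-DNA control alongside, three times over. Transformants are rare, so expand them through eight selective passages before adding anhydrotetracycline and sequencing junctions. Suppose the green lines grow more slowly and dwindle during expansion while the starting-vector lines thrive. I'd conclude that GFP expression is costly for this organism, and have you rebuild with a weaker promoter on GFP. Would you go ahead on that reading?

Constitutive GFP can burden a slow-growing organism, so your explanation is plausible. Kanamycin stress and backbone maintenance are less convincing, because the thriving starting-vector lines experience both. The no-DNA control addresses spontaneous resistance, and sequencing makes an assembly error unlikely.

However, the two plasmids differ in more than GFP. The starting vector carries a transposase with no transposon to move, while the new one supplies the inverted repeats that complete a working system. Himar1 C9 is hyperactive and needs no special host factors, and tet repression may be leaky in a methanotroph. Withholding anhydrotetracycline therefore does not guarantee that the transposon stays put.

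On a replicating vector, even a little transposase would have eight passages in which to act. Excision breaks the donor plasmid, which can cost the cell its resistance, while insertion and repeated hopping can disrupt genes and break the chromosome. That could produce slow, dwindling green lines beside healthy controls even if GFP were harmless. A weaker GFP promoter would leave this problem intact. Early insertions could also expand into dominant clones, and passaging could favour broken transposases, leaving a poor library even from lines that recover.

Finding chromosomal junctions before induction would demonstrate leakage, but would not establish that it caused the poor growth. Separating the explanations requires keeping GFP expression the same while preventing transposition.

I would hold off on the promoter rebuild and add one control: the same GFP transposon plasmid with a catalytically dead transposase, passaged uninduced beside the current construct and starting vector. If those lines stay equally green and thrive, premature transposition is the likely cause, and transposase control is what needs fixing. If they still dwindle, a cost of the GFP cargo becomes much more credible. I am confident that the present comparison cannot distinguish these, though less sure which will prove responsible.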